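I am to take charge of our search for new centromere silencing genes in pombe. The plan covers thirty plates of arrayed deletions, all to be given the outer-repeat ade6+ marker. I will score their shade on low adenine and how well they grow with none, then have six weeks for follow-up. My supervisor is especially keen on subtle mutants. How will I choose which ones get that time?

My instinct is to chase the pinks, but colour would nearly double my list without adding known silencing genes. Strong mutants show about equally well either way, while intermediate growth is richer in known genes than intermediate colour.

I'll score four classes and start with growth classes 1 and 2. For each class of both readouts, I'll divide known genes by strains, extending my list until they stop appearing and checking that mild mutants are in. Unless colour wins that comparison, my six weeks go to the growers, starting with RT-qPCR of native centromeric transcripts.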